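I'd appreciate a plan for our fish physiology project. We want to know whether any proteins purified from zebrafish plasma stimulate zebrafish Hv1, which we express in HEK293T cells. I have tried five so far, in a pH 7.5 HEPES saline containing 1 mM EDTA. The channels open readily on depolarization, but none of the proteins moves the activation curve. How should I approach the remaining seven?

Remove the EDTA, then test all twelve, including your five negatives. External chelator alone shifts human Hv1 activation by roughly −40 mV in these cells, which can leave an activator no room to act. The fish channel may differ, so compare activation midpoints in plain saline, protein, EDTA, and protein plus EDTA at identical pH, without added divalent ions.

A hit that vanishes in EDTA could be either binding the channel or removing inhibitory zinc. Separate those possibilities with a mutant that binds zinc poorly and a FRET association assay.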